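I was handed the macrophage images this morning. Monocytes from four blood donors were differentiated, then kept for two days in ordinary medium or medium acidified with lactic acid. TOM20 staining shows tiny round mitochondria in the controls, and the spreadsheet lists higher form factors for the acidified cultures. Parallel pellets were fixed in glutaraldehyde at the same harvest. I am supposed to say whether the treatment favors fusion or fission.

My first thought is fusion, but those round controls give me pause. With perimeter²/(4π × area) already near 1, even a mitochondrion pinching off a bud would score higher. I will look for dumbbells and smooth tubules in the raw files, though the confocal may have blurred any necks away. Aspect ratio would rise either way.

What I really need is size, so the pellets are my priority. I will send them for transmission electron microscopy and measure the greatest distance across each of about 150 profiles per condition, covering all four donors. Section angle adds scatter, so I want full distributions and paired donor means.

If profiles shrink, I will report changes consistent with fragmentation and check for mitochondria in autophagic vacuoles. If they lengthen and I see continuous tubules, I will report elongation.

I should keep both possibilities open. The budding explanation rests on limited, indirect evidence, and I would need live imaging to watch it happen. Today I can only tell the group that the mitochondria are less circular.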